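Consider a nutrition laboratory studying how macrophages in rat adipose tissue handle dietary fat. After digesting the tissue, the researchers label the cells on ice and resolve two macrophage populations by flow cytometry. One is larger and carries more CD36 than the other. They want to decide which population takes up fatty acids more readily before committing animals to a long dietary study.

Make this decision by incubating cells with BODIPY C16 for 20 minutes at 37 °C and comparing populations within each rat. Size and cold CD36 staining can invert the answer. In the naive mouse peritoneum, small, CD36-dim MHCII+CD206+ macrophages take up more than large residents, and MHCII-high cells raise their surface CD36 within that incubation time. Intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts track uptake better there. Whether rat fat behaves similarly needs testing, so examine those indicators too, and divide warmed by cold CD36 intensity for each population after subtracting background. Values above one suggest underestimated availability.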